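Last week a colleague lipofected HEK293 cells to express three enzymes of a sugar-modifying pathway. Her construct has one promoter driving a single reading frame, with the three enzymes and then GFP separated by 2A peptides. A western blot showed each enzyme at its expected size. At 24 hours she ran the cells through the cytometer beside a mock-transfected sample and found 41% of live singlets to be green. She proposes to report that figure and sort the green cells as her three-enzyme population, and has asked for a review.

Her plan is sound. The thing to check in any multigene transfection is whether the marker can be expressed without the other genes. That happens when the genes are on separate plasmids, even premixed ones. A cell can take up thousands of copies and still express only part of the set, so that with three lipofected plasmids perhaps only half of expressing cells show all three. Each plasmid then needs its own reporter.

Here, however, all three enzymes and GFP come from one reading frame on one plasmid. GFP is translated last, from the same message as the enzymes, and the blot shows that the products separate properly. There is no second plasmid whose expression could be missing. Additional colors or a correction for partial expression would serve no purpose, and she can proceed in the usual way.

1. Harvest the transfected and mock-transfected cells at the same time, filter them into single-cell suspensions, and add a viability dye that is well separated from GFP.
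2. Exclude debris by forward and side scatter, remove doublets by pulse area against height, and exclude dead cells.
3. Set the GFP threshold on the mock sample, which accounts for background fluorescence after lipid treatment, and apply it unchanged to the transfected sample.
4. Divide the number of green live singlets by the number of all live singlets. Repeat this in independent transfections to show how much the percentage varies.
5. Sort the green cells into complete medium, keeping some GFP-negative cells for comparison in the enzyme assays.
6. Run a small portion of the sorted cells through the instrument again to check purity.

She can report that 41% of live singlets detectably expressed the three-enzyme construct in this transfection, and use the sorted cells as planned.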